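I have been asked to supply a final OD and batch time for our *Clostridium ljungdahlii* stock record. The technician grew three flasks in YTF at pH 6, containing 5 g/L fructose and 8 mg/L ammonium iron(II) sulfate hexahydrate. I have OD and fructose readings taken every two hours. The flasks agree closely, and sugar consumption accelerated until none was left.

Could these figures understate the strain? They would in plain YTF, where yeast extract and tryptone provide too little iron. Cells then work through the remaining sugar at a flat rate and build little biomass, however well the replicates agree. But this recipe includes about 20 µM added iron, enough for this much fructose, and consumption kept speeding up to the end. I can treat these as ordinary carbon-limited batches. I will report the mean and standard deviation of final OD and time to fructose exhaustion, with the recipe alongside.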